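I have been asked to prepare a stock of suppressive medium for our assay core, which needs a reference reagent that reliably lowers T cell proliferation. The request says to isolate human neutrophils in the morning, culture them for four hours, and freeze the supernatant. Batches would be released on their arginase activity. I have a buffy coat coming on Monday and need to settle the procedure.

The four-hour harvest is what I must change. Neutrophils shed a small stimulatory factor within minutes, and their arginase takes two to three days of conditioning to overcome it. I could bottle a reagent that passes the enzyme test and raises proliferation severalfold. Waiting until Tuesday would probably leave me with the same problem.

I will aim for 72 hours at 2.5 million cells/ml, in 150 µM arginine with dialyzed serum. I should not stretch the cells to get more volume, since sparse cultures may fail to suppress even then. Because the schedule has little independent support, I will also sample at 30 minutes, 24 hours and 48 hours.

The release test needs replacing too, as activity in optimized buffer can be high in either kind of batch. I will measure remaining arginine, activate T cells in each sample for 48 hours, and pulse with thymidine for 16 hours. A batch passes if counts fall well below that donor's activated control and 1,000 µM arginine rescues them. Rescue may overshoot, because the stimulant is still there.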